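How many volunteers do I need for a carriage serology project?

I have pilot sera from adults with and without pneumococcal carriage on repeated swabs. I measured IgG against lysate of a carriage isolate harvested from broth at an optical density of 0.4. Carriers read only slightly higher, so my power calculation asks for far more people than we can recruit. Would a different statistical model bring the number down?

Check the coating antigen before changing the model. Required enrollment scales roughly with variance divided by the squared group difference, so an assay that halves the difference at the same variance quadruples your sample.

Your assay may be shrinking that difference. Carried pneumococci grow as aggregates and biofilms, whose proteins differ from those of broth cells, and carriage antibodies tend to bind biofilm lysate better. Rerun the pilot on both preparations.

1. Confirm that your isolate makes a good biofilm, since a poor former adds little signal. Stain a washed, dried 24-hour culture with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. Include a strong former if needed.
2. Dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. Leave it undisturbed for 24 hours at 37°C in 5% CO₂.
3. Remove the medium, wash gently twice with PBS, collect the attached cells in 1 mL PBS, and pellet them. Harvest parallel broth cells at an optical density of 0.3–0.5.
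4. Lyse both at 37°C until clear in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS.
5. Match protein by BCA and a stained gel. Coat each at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.
6. Titrate all sera around 1:1,000 on both coatings, with a negative control serum. Swab-negative adults are not naive, since most have carried before.
7. Report both background-corrected signals and each person's biofilm-to-broth ratio, distrusting ratios whose broth signal is near background.

Then recalculate enrollment from each coating's difference and variance. Look at carriage density too, and use an unencapsulated derivative to assess capsule's contribution. Human evidence is thin and no conversion factor exists, so only the rerun can tell you whether your groups separate better.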